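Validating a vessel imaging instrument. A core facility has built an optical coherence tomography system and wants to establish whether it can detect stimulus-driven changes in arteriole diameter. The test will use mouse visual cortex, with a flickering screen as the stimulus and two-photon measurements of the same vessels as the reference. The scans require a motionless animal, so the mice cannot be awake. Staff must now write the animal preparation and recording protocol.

The customary approach is to copy a visual calcium imaging protocol, often including chlorprothixene, and accept neuronal responses as proof that the preparation works. However, this sedative can leave wide-field calcium nearly normal while almost abolishing arteriolar dilation. Both instruments would then be measuring noise.

Omit chlorprothixene altogether. After brief induction, maintain about 1% isoflurane, which delays dilation but preserves or enlarges it. Responses reportedly decline above about 1.5%. Once diameter is stable, locate the responsive arterioles and measure identical segments with both instruments. Set trial spacing and the peak window from anaesthetised pilot recordings. Compare trial-averaged values of 100 × (peak − baseline) / baseline, together with resting diameter, onset time and peak time.

The supporting evidence is scant, concerns auditory cortex, and is not consistent across laboratories. Before judging the new instrument, therefore, verify by two-photon imaging that flicker produces dilation well above blank-screen fluctuations. With regularly repeated flicker blocks, the diameter spectrum should also peak at the block repetition frequency.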